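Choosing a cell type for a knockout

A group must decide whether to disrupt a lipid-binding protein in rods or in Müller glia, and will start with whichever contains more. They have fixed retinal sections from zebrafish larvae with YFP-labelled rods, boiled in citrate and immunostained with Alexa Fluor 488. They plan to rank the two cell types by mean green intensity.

Emissions within a channel add, so rod intensity is G = A + B + sY, where A is antibody signal, B background, Y the original reporter signal and s its surviving fraction. Subtracting background leaves A + sY. Boiling can bring s near zero for GFP, but YFP can persist even after borohydride. Rods could thus rank first with A = 0.

Because s is unknown and laboratories report differing outcomes, compare treated, unstained transgenic and non-transgenic sections. Unless they match, restain in far-red, where Y is negligible, subtract same-line no-primary values, and then rank.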